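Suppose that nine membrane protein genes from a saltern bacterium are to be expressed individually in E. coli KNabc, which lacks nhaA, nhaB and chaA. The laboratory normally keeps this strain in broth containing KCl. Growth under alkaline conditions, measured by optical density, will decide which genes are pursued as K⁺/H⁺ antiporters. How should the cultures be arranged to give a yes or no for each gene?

Leave the added KCl out and hold the pH at 8.0. This choice follows from how a culture becomes turbid.

The final density reflects what the host can do alone together with whatever the plasmid contributes. For growth itself to mean rescue, the host alone must fail. With the usual 87 mM KCl, KNabc negatives grow at pH 8.0, so an antiporter only improves on existing growth.

A useful test must also leave positives able to grow. Moving to pH 8.5 removes the background but can remove a real positive with it. Omitting KCl at pH 8.0 meets both requirements, which gives the medium: 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris at pH 8.0, with neither KCl nor NaCl added.

Density also depends on the inoculum and the time allowed, so fix both. Grow starters at pH 7.0 without added KCl to an OD600 of 1.0, transfer at 1%, and read after 24 hours at 37 °C.

Next, each interpretation needs a control. Empty vector shows the host's contribution, RDD or UmpAB shows that rescue is possible, and Halomonas alkaliphila NhaD shows whether sodium transport alone suffices. All three should grow at pH 7.0, and only the potassium carrier at pH 8.0. If NhaD grows while the vector fails, rescue is not specific to potassium. Check each medium batch, and try adjusting pH or KCl if the controls do not separate.

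Finally, growth is an indirect signal. The clean split is established for RDD and UmpAB, which also carry Na⁺, so a K⁺-only, low-affinity or weakly expressed antiporter might be missed. Conversely, a candidate with higher sodium affinity than NhaD could be using trace Na⁺. Record clear tubes as "no rescue", and take every grower to an antiport assay in everted vesicles with sodium-free KCl.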